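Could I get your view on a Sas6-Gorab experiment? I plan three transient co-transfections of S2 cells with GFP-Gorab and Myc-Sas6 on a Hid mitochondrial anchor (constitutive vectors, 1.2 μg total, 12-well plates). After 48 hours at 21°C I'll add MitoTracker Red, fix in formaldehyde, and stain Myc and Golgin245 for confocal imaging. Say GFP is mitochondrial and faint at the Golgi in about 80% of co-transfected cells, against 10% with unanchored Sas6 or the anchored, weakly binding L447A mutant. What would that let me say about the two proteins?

The Hid anchor holds Sas6 on the mitochondrial surface, facing the cytosol, where it competes with the Golgi for Gorab. Could it just be soaking up overexpressed surplus? If so, the Golgi sites would stay filled, and you'd see green mitochondria alongside bright Golgi. Yours would go faint, with Golgin245 showing the Golgi is still there, so Sas6 is drawing on that pool too. Unanchored Sas6 shows that the move needs the anchor, and L447A shows that the anchor alone won't do it.

So with 80% against 10%, you could say that Sas6 associates with Gorab in cells, depends on L447 to do so and, when overexpressed, binds well enough to outcompete the Golgi for GFP-Gorab.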